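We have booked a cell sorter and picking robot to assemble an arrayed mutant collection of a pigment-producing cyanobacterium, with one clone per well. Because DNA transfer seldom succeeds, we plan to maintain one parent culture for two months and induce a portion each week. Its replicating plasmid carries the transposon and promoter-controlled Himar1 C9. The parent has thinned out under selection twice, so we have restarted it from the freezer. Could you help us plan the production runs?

Your parent must last two months, so rebuild it before using those bookings. Background C9 activity may be eliminating donors and killing cells. Restarting from frozen stock leaves that problem in place, and early insertions could fill your plates with siblings.

Use Himar1 E137K with the normal glutamine at position 131, and add riboswitch control to the inducible promoter. You can compensate for the gentler enzyme by inducing larger portions.

This approach is supported in Chlamydia, so verify it in your organism. Maintain independent transformants under selection for the full two months, with empty-vector and both single-component controls. If only the complete plasmid fares badly, lower translation or substitute Q131R-only or wild-type enzyme.

Establish whether one inducer or both work best. Before sorting, sequence induced and untreated portions and count distinct chromosomal junctions, disregarding plasmid reads. Compare parents to distinguish inherited insertions from hotspots, and check what fraction of clones actually carry an insertion. Then array independent inductions until adequately deep sequencing shows that further batches add few new sites.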